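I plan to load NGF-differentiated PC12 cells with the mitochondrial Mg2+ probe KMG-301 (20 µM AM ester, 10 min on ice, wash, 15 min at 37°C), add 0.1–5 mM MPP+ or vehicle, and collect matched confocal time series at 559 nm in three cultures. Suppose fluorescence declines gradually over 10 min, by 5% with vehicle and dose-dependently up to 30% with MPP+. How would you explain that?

If a Mg2+ interpretation turned out to be wrong, the cause would have to be something that dims the probe only when MPP+ is present, since your vehicle dishes share everything else.

Bleaching is the obvious candidate for a gradual decline, but matched scanning limits it, together with drift and baseline leakage, to about 5%. MPP+ would have to speed bleaching roughly sevenfold to produce a 30% fall. It doesn't absorb at 559 nm, and rhodamines are fairly resistant to the modest oxidant production expected within ten minutes, so that is unlikely.

The step your vehicle really can't test is dye retention after depolarisation. MPP+ inhibits complex I and lowers the membrane potential that drew the ester into mitochondria. However, hydrolysis during the warm incubation exposes a charged binding site and leaves the probe poorly permeant, so it shouldn't redistribute as a potential-sensing dye does. Losing a quarter of it would require extensive membrane permeabilisation, which is unlikely this early.

Direct quenching is also invisible to the vehicle, and MPP+ does accumulate in mitochondria. But collisional quenching of this size would need, as a rough estimate, tens of millimolar quencher acting efficiently. MPP+ is a fairly weak electron acceptor, and its accumulation limits itself as the potential falls. I would rank this well below a real Mg2+ change, and adding MPP+ to hydrolysed probe at fixed Mg2+ would check it easily.

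The likeliest explanation is that MPP+ causes a dose-dependent fall in mitochondrial free Mg2+, probably through release to the cytosol as respiration and membrane potential decline. The gradual course fits the time needed for uptake and inhibition. Normalising to the time-matched vehicle gives 0.70/0.95, or about a 26% fall at the top dose, which you should report as a fluorescence change unless you calibrate it.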